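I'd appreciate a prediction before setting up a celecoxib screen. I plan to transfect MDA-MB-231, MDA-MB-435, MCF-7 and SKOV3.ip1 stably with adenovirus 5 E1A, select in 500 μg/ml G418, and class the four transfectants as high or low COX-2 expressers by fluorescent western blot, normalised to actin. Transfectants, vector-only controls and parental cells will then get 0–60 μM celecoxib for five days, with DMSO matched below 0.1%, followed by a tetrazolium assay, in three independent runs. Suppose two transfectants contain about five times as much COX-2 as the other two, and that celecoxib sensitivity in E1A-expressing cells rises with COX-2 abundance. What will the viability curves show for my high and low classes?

The prediction depends first on whether the classes describe the cells that actually receive the drug. E1A reprograms transcription and could raise or lower COX-2, which would matter if the classes were assigned from parental cells. Here the blot is performed on the stable transfectants, so any such shift is already included. A fivefold separation is also much larger than the likely variation in actin between lines. A change in COX-2 could help explain why a transfectant differs from its vector control, but it would not invalidate the high and low grouping.

A second consideration is that celecoxib has COX-2-independent effects at tens of micromolar, including endoplasmic reticulum stress and mitochondrial disturbance. To erase the class difference, these would have to suppress all four transfectants almost equally across the informative doses. They are more likely to bring the curves together near 60 μM, leaving the intermediate range useful. The stated relationship between sensitivity and COX-2 abundance also holds regardless of which target mediates the effect, so this limits the mechanistic interpretation without reversing the prediction.

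The curves should therefore show a dose-dependent fall in viability, with the two high-COX-2 transfectants declining at lower concentrations and having lower IC50 values than the two low expressers. With each line normalised to its own DMSO control, separation should be clearest at intermediate doses, and the low class may reach half-maximal inhibition only near the top of the range, if at all. Fivefold more protein need not mean a fivefold shift in IC50. Parental and vector-only curves should resemble each other, and comparison with them will show how much E1A changes sensitivity in each background.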